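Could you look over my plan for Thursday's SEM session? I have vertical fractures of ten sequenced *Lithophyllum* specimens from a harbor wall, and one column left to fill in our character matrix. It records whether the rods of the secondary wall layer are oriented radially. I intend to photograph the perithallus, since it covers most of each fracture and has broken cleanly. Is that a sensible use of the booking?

Photographing the abundant perithallus is the natural choice, and its weakness appears when the character is primary crystallite shape. Those outermost plates often look like irregular granules there, so they are better scored in the hypothallus. Your column concerns the orientation of secondary rods, however, and ragged primary plates do not affect that reading. Go ahead with the perithallus.

Locate cleanly broken cells at low magnification, then enlarge walls whose full thickness is exposed. Identify the secondary layer between the thin outer primary layer and any granular lining of the lumen. Score the rods as radial if they run roughly perpendicular to the cell outline, like spokes. Pass over oblique breaks, confirm the orientation in several cells per specimen, and write "perithallus" beside each entry. You need not spend the booking searching for basal cells or buried conceptacles.

Should you add primary shape later, the advantage of the hypothallus has not been consistent across labs, so test it on your sequenced material first.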